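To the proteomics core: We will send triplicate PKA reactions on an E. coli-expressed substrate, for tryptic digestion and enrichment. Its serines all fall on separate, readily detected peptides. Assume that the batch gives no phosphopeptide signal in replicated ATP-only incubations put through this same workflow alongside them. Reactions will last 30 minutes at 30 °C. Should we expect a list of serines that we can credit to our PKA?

Reply: The usual concern is placing a phosphate among neighbouring serines, but yours are on separate peptides.

Crediting a treatment with everything found afterwards is a separate risk, since a sensitive assay also reports whatever would have been there anyway. Bacterially made substrate can produce sporadic sites with no kinase added, which are then mistaken for targets. The source is uncertain and laboratories' results are mixed, so each preparation needs checking.

Your ATP-only incubations are that check. They use the same batch and workflow, and are replicated, which matters for a signal that comes and goes. If they are clean as you specify, expect any reproducible sites to be assignable directly to your PKA preparation. Send the reactions as planned, and report the negative control result beside each site.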